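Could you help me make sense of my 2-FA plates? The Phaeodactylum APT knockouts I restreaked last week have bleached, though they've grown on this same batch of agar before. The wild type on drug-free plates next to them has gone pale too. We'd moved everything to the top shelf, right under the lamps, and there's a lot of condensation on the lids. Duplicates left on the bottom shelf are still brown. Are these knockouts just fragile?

Probably not. Your wild type has gone pale without any drug, and the duplicates on the bottom shelf are healthy, so the top shelf is almost certainly the problem. Directly under the lamps the cells get both more light and more heat, and the condensation suggests the agar is warming above the lid temperature. Phaeodactylum is happiest at about 18 to 22 °C and struggles as it approaches 30 °C, and thin, fresh streaks have little self-shading to protect them.

Move everything back down today. Restreak from the brown duplicates onto fresh plates and keep them at about 20 °C and 40 to 60 µmol photons per square metre per second. If any clone exists only on a bleached plate, take a generous scrape from the brownest or thickest patch into drug-free liquid medium and keep it in dim light. Pale cells often recover in a week or two, while completely white ones usually don't. The knockout is stable, so established clones don't need 2-FA while recovering. Shake the water off the lids in the hood and incubate the plates inverted, since drips can carry cells between streaks.

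If you need the top shelf, measure the light at plate level and leave a thermometer probe in a dummy plate there for several hours with the lamps on. The incubator display can easily miss a local hot spot. A reading above about 25 °C means you need more distance from the lamps or better airflow. If the temperature is fine, light is the likely culprit, and a layer or two of white paper or mesh should fix it.

I'd only suspect the knockouts if they still lag behind wild type on the same drug-free agar on the bottom shelf. Give any rescued cultures a couple of transfers before using them in experiments, and keep a backup of each clone in a different incubator in the meantime.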